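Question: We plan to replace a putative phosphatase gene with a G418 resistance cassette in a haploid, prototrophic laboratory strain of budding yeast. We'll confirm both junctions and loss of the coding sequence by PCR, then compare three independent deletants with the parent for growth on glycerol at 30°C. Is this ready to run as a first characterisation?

Best answer: You'll be judging a possibly costly change from whichever cells grow afterwards, and growth favours cells that have dodged the cost. Yeast living on two overlapping halves of an essential gene, for instance, can regain the whole protein overnight, probably because recombinants outgrow the rest.

In a heterozygous diploid, independent deletants can all have lost heterozygosity along most of a chromosome, possibly because only such cells survive. Their agreement then proves neither dispensability nor function, and they need genome-wide comparison with the parent and control edits.

That requires two differing homologs, however, and your haploid has no heterozygosity to lose. The everyday caveats about suppressors and aneuploidy remain, but there are no allele ratios to map. Run the PCRs and growth comparison as planned.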